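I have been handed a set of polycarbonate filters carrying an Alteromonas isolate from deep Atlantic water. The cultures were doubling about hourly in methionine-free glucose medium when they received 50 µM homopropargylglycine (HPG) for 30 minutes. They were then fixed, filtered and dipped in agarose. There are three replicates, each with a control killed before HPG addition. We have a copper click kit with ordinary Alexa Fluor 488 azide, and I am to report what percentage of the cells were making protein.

Do the agarose and the ordinary azide matter here? They do when cells have taken up very little label, as in deep seawater given about 20 nM HPG. Agarose applied before clicking roughly doubles background, and standard azide can miss about half the active cells. For such samples I would click bare filters with picolyl azide, embed afterwards and transfer faint cells to gelatine-coated glass.

But only the origin of this strain is deep. These cells were doubling hourly, with micromolar HPG and no added methionine to compete with it. Half a generation of labelling should put them far above the background from both membrane and agarose. I will use the filters and kit as they are.

1. I will cut a wedge from each sample and each killed control.
2. I will prepare fresh click mixture according to the kit instructions and incubate each wedge in 300 µl for 30 minutes, in darkness at room temperature.
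3. I will wash the wedges three times in about 20 ml of ultrapure water, dry them for 10 minutes at 37 °C and mount them with DAPI.
4. I will image directly on the membrane. Saturation is the likelier nuisance, so I will choose a short exposure on the brightest sample and keep it for every wedge.
5. I will set a threshold that leaves under 2% of killed cells positive, then score at least 800 DAPI-stained cells per replicate, accepting HPG signals only where they coincide with DAPI.
6. I will calculate 100 × positive cells / DAPI-stained cells for each replicate and report the mean and spread.

The first images will show the separation between labelled and killed cells as part of the normal control check. I see no reason to order another azide or risk losing cells in a transfer.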